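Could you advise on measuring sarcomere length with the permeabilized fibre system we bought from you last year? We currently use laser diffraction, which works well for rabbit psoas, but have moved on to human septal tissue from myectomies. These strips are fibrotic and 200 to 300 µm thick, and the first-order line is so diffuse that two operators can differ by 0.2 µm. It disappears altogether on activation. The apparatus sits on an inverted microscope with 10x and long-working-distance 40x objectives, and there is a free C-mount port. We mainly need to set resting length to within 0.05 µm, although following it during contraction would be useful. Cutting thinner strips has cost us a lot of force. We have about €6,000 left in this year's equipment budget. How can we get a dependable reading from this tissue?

I would put a camera on the free port and measure striation spacing through the 40x objective. Diffraction averages over collagen and disarrayed cells through the whole strip, whereas imaging lets you choose well-aligned myocytes near the surface. Setting resting length within 0.05 µm is realistic without cutting thinner.

1. Buy a monochrome USB3 CMOS camera with a global shutter and at least 100 frames per second, typically €500 to €1,500. Pixels of 3.5 to 6 µm with a 1x adapter give ample sampling. First confirm through the eyepieces that you can focus on striations in a mounted strip.
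2. Position the strip close to a coverslip floor, adjust the correction collar if there is one, and partly close the condenser diaphragm. Red or near-infrared light helps by scattering less.
3. Calibrate with a stage micrometer, then check against diffraction using psoas.
4. Take a Fourier transform of regions spanning 15 to 20 sarcomeres, which Fiji does free of charge. Measure along each cell's own axis and choose cells within about 10 degrees of the strip's axis.
5. Average five to ten regions away from the attachments, after stress relaxation has settled. With a regional standard deviation of 0.1 µm, ten regions give a standard error near 0.03 µm, so take around twenty if the spread is that large. Have both operators measure the same strips to confirm agreement.

Tracking during contraction is less certain, because cells move out of focus and striations fade. It often works at submaximal calcium, but try it before paying for real-time software. Otherwise, follow two surface markers at 10x, which gives segment shortening and reveals end compliance.

If some strips show no usable striations, stain an offcut for alpha-actinin to see whether disarray or scattering is responsible. Cutting along visible bundles, away from the thickened endocardium, improves your chances. For the worst samples, mechanically isolated myocytes are much easier to image, although they need a more sensitive transducer.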